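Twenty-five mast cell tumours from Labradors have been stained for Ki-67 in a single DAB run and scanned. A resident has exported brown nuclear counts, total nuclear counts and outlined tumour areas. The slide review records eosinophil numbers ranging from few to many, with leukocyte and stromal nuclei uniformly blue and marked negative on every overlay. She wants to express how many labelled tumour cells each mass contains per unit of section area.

Write the brown count as B = M + F, where M counts labelled tumour nuclei and F counts other nuclei called positive. For tumour area A, the measured density is B/A = M/A + F/A.

The error is therefore F/A. It becomes important when granulocytes acquire a faint nonspecific tint and software counts them along with mast cells. Restricting B to intensely stained nuclei is an attempt to shrink that term.

On these slides, leukocytes and stroma are blue and classified as negative. Hence F is effectively zero, and B/A = M/A, exactly the quantity requested. A stricter intensity limit would only remove part of M.

The resident should check that her outlines omit ulceration, adnexa, large vessels and lymphoid aggregates, then divide all brown nuclei by the area in mm². Areas exported in µm² must first be divided by 1,000,000.

If she also quotes percent positive, the familiar dilution argument holds. Unstained eosinophils enlarge the total without adding to B, so that percentage will understate tumour labelling in the inflamed masses.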